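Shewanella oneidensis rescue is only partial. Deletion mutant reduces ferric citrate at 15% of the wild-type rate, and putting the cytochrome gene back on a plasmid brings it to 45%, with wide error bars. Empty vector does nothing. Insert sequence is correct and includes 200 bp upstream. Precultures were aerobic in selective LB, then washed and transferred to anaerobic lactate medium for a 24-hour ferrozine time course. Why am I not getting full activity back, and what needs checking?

My best bet is uneven expression from the plasmid, with plasmid loss explaining the scatter if selection stopped at the wash. Check these in order:

1. The plasmid may be lost. Plate cells with and without antibiotic at 0 and 24 hours. If retention is poor, maintain selection, although loss is unlikely if the cells barely divide.
2. Cytochrome levels may be wrong. Your 200 bp may lack the promoter, especially within an operon, while overexpression can overload cytochrome maturation. Compare with wild type on a heme-stained gel, and titrate an inducible promoter if levels differ.
3. The deletion may be polar. An mtrC deletion, for example, can lower mtrA and mtrB expression. If the cytochrome level looks normal, check downstream transcripts by RT-qPCR, then supply those genes too or remake the deletion in frame.

For the next run, preculture anaerobically with lactate and fumarate so that cells start adapted, wash, and match densities. Sample into 0.5 M HCl every 30 to 60 minutes and fit only the linear phase, since a 24-hour course can run past it. Use wild type carrying empty vector as your 100%, because plasmid burden may explain part of the gap.

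If rescue stays partial, restore the gene at its native locus. Continued failure would point to a second mutation.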